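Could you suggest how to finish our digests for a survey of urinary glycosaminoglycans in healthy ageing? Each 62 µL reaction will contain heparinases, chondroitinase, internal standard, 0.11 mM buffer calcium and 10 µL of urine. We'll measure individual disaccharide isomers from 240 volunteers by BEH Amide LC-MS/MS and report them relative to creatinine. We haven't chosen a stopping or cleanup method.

Variable urine dilution is what most people would query, and your creatinine correction addresses that. It can't correct for material that rides along with each sample and changes the instrument's performance for the next. Dissolved salts are easily overlooked, because removing protein leaves them behind.

You have calcium from two sources: the buffer, and urine, which at 5 mM would add another 0.8 mM. Buffer levels alone reportedly accompany a fast decline in BEH Amide separation. Calcium is the probable cause, on slender evidence, and the resulting overlap could overstate individual isomers.

Protect the column by adding EDTA after digestion, although heating would suffice to stop the enzymes. Use 3.3 µL of 50 mM stock per reaction for 2.5 mM, checking that this exceeds calcium plus magnesium in digests of your most concentrated urines. Heat for 10 minutes at 95 °C, centrifuge, and use 30 kDa regenerated cellulose filters, as polyethersulfone and polypropylene plates can shed polymers. Validate this EDTA workup in urine before starting the survey.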